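For variants of the antibody VRC01 bound to two related antigens, building structural models with Rosetta instead of Modeller roughly doubles the correlation between the FoldX scoring function and measured binding affinity. The gap persists despite the same close template, energy minimization, side-chain repair and averaging. Comparing scores on models from one builder can therefore make you reject a useful score.

The building protocol causes the gap, but how is unknown. Modeller's more uniform models may sample too few conformations, or the difference may lie in relaxation settings rather than the programs themselves.

Before rejecting a score, run this check:

1. Choose measured variants of one complex that span the affinity range. Aim for 50 or more, since small sets can miss even a large gap. Build about 10 models per variant with each of two builders, keeping the template, minimization and score preparation identical. For FoldX, run RepairPDB first.
2. Average each variant's scores and correlate them with measured binding free energy, ΔG = RT ln Kd, where Kd is the dissociation constant. Plot correlation against model count, and extend to 20 models if it is still rising. For VRC01, ten give most of the correlation that twenty do.
3. Bootstrap over variants to get a confidence interval for the difference between builders, since a few extreme variants can drive a correlation.

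If you have several antigens, examine each separately before pooling. This exposes score offsets between antigens, which can reverse the pooled correlation's sign. For VRC01, these offsets are much larger with Modeller than with Rosetta.

In the VRC01 system, the builder affects several fixed-weight scores, including MM-GBSA, a physics-based energy estimate. The builder matters much less when MM-GBSA's weights are refitted to measured affinities. Even the best pairings reach only moderate correlation. Whether the effect extends to other protein complexes, learned structure predictors or other relaxation settings isn't established, so run the check there without assuming that Rosetta will win or the gain will be twofold.

One builder is enough when you cannot change it and only want the best score for it, or when you refit MM-GBSA on these VRC01 complexes and need only rough accuracy.

Otherwise, let the check decide. If the interval is too wide to tell, add variants. If the difference is clearly small, keep the cheaper builder, and try another score if both correlations are poor. If the gap is clear, choose the builder and score as a pair, and confirm that pair on held-out variants.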